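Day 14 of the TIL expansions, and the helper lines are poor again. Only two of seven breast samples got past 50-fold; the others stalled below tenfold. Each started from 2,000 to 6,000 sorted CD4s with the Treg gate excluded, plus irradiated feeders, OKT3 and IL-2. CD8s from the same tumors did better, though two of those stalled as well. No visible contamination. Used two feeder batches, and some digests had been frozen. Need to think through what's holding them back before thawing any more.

My best bet is that too few of those CD4s are fit to divide. A few thousand chronically stimulated, freshly sorted cells leave little margin, especially after thawing. The CD8s argue against a general reagent failure, but their two stalls make feeder quality my second suspect. Third is Treg carryover, which IL-2 favors. In breast tumors, CD25+ CD127+ cells can be Treg-like, and excluding only the CD25 high, CD127 low gate leaves them in. Whether they suppress is uncertain.

Before thawing anything, I'll line up fold expansion against feeder batch, frozen status, input number and the CD25+ CD127+ fraction in the sort files. If the CD8 failures coincide with CD4 failures on one batch, I'll drop that batch. If failures follow freezing, I'll rest thawed digests overnight before sorting. I'll also stain the stalled lines for viability, Ki-67, PD-1, FOXP3 and Helios. Mostly dead cells would suggest handling or poor support, while live, nondividing PD-1 high cells would suggest dysfunction. Abundant FOXP3 and Helios double positives would point to carryover, though activation muddies this and TSDR methylation would help settle it.

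The most useful pilot is 2,000 sorted healthy donor memory CD4s on each feeder batch, comparing OKT3 with PHA, alongside feeder-only wells. If those fail, the culture system is the problem. If they thrive, I'll try one tumor, split between the two stimuli. If carryover looks plausible, I'll start from CD25 negative cells at any CD127 level and grow the CD25+ CD127+ cells separately, since they may include activated helpers.

For that run, I'll use a 100 µm nozzle, collect into serum-rich medium, and seed about 1,000 cells per round-bottom well with 100,000 to 200,000 freshly irradiated feeders pooled from three donors. I'll use 5 to 10% human AB serum, 30 ng/mL OKT3 or 1 µg/mL PHA, and 3,000 IU/mL IL-2, changing half the medium from day 5 and splitting only when crowded.

Meanwhile, viable stalled lines can go onto fresh feeders now, and I'll freeze some of the two good ones. If the pilot tumor still stalls, I'll try CD3/CD28 beads with IL-7 and IL-15 added at 5 to 10 ng/mL, accepting that any expansion will skew the repertoire.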